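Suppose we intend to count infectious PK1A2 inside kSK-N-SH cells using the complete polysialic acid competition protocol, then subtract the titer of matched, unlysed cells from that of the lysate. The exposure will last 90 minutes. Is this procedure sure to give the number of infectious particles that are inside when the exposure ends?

Let I be the infectious phage inside at 90 minutes, S the phage left outside after stripping, and E any that enters during stripping. Intact cells expose only outside phage to the plating bacteria, so:

Lysed titer ≈ I + E + S

Unlysed titer ≈ S

Lysed − unlysed ≈ I + E

The difference is most reliable when S is small. Cold acid leaves PK1A2 attached and alters cell morphology. Two medium washes, three five-minute incubations in medium with 1 mg/mL polysialic acid (37 °C, 5% CO₂) and five PBS washes together remove all visible surface phage.

E does not cancel, however. Uptake begins within 15 minutes at 37 °C, so the answer may include some late arrivals. To check, bind fluorescent phage at 4 °C and compare unstripped wells with wells stripped with and without competitor. Remaining surface signal reveals S, and new vesicles reveal E.

Go ahead with the whole protocol, confirm that the unlysed titer is a small fraction of the lysed titer, and report the difference as infectious phage inside after stripping.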